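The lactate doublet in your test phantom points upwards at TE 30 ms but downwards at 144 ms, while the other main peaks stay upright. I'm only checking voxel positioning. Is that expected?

Yes, that's expected, and there's nothing wrong with the phantom or your voxel. The lactate methyl protons at 1.33 ppm are coupled to a neighbouring proton at about 7 Hz, so the doublet's phase changes with echo time. In a PRESS sequence it's mostly upright at 30 ms, inverted at 144 ms and upright again at 288 ms. The main NAA, creatine and choline peaks are uncoupled singlets, so they stay upright.

For a positioning check, I'd use TE 30 ms, which gives you more signal. Confirm on all three localiser planes that the voxel sits well inside the liquid, away from walls and air bubbles, then shim and look for narrow, symmetrical peaks. Phase on a singlet, and leave lactate pointing whichever way it falls.

Allow some margin around the voxel, because chemical shift displacement means each metabolite comes from a slightly different volume than the box on screen. The same effect can partly cancel the inverted doublet at 3 T and above, so a smallish lactate peak at 144 ms doesn't mean you're misplaced. If you want to see exactly where the signal comes from, acquire an image of the voxel if your sequence allows it. Otherwise, carry on as you are.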